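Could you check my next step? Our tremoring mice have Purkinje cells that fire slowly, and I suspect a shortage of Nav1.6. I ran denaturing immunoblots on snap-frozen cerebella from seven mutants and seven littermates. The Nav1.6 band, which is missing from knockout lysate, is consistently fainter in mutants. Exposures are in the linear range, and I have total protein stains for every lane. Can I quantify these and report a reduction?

Yes, quantify the blots you have. Apparent Nav1.6 deficits need confirmation with glyoxal and a better antibody when they come from paraformaldehyde-fixed sections, where channel can be present yet escape detection. Your protein was extracted unfixed and denatured, and the antibody gives a specific, measurable band, so that concern does not apply.

Subtract background, divide each band by its lane's total protein, and express it relative to controls on the same blot. Compare genotypes using one value per mouse. If the difference holds, report reduced Nav1.6 protein in whole cerebellum, with its confidence interval.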